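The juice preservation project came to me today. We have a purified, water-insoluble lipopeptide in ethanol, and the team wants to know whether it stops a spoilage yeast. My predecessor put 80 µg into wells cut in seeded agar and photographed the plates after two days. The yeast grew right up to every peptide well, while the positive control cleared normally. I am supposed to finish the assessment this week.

Before rejecting this candidate, I need to try less of it. Limited solubility predicts a plateau, yet a hydrophobic peptide can clear agar at a modest loading and leave no halo at tenfold more. Whether that happens with yeast is unknown, so the plates must decide.

I will dilute the same stock to deliver 0.08, 0.8, 8 and 80 µg in equal ethanol volumes, with ethanol alone alongside. If anything clears, twofold steps upward and downward will locate where inhibition starts and stops. My assessment will show every loading, including the blanks.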